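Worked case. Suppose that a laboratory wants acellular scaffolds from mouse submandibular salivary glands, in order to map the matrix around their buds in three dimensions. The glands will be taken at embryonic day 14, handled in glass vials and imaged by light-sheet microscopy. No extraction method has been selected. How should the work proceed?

The object to be mapped is a thin covering, and the plan removes the solid core beneath it. Coverings that have not yet gained strength of their own tend to crumple when left hollow.

In this gland, the covering is young basement membrane and the core is epithelium. Pancreas of the same age loses its architecture on decellularization, probably through such weakness. For salivary gland this is only a suspicion, but if it holds, the map would show buds too small and too closely packed.

The pilot should therefore test strengthening the matrix ahead of extraction. Start from the treatment that protects pancreas: 5 minutes at room temperature in fresh 5 mM EDC crosslinker in 0.1 M MES, pH 4.7, applied to intact tissue. Continue with 30 minutes of acetone, 10 mM NaOH until transparent, and DNase I, rinsing between treatments. Compare native glands with scaffolds prepared with and without EDC. A successful preparation should show rounded buds and continuous laminin, without nuclei, cytoplasm or E-cadherin. Vary the concentration and time, and adopt the mildest crosslink that meets those criteria.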